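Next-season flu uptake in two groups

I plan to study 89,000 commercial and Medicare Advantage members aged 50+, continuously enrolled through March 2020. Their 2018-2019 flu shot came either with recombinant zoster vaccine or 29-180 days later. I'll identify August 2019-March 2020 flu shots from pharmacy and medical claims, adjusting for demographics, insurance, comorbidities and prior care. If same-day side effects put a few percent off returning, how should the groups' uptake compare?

I start with what claims data are good at, which is recording billed services in people who stay enrolled. Flu shots fit that imperfectly, since workplace and free clinics often generate no claim. These members, however, all had a billed flu shot the previous season, remain enrolled, and are followed through both pharmacy and medical claims. To create or erase a three-point gap, one group would have to switch to unbilled shots about three points more often than the other, after adjustment for age and insurance. That seems unlikely. If both groups lost 5% of their shots from the record, a three-point gap would merely shrink to about 2.85.

The method also relies on the window covering a normal vaccination season. March 2020 brought pandemic disruption, but the great majority of flu shots are given between September and December. Only a tiny share could have been lost, and both groups faced the same calendar.

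Finally, I ask whether the groups entered on equal terms. Those vaccinated separately returned for a flu shot after experiencing the zoster vaccine, so anyone deterred from all shots by that dose is missing from their group. This could widen the gap by roughly the fraction so deterred, and it limits how confidently an observed difference could be blamed on coadministration alone. It would not hide or reverse the effect supposed here, in which people react on the day of their flu shot and then avoid the next one.

I would expect next-season uptake to be a few percentage points lower in the same-day group. As a rough example, if 90% of the separately vaccinated group return and side effects deter 3 to 4% of same-day recipients, their uptake would be about 86 to 87%, an odds ratio near 0.7 to 0.8. A cohort of 89,000 should resolve that comfortably.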